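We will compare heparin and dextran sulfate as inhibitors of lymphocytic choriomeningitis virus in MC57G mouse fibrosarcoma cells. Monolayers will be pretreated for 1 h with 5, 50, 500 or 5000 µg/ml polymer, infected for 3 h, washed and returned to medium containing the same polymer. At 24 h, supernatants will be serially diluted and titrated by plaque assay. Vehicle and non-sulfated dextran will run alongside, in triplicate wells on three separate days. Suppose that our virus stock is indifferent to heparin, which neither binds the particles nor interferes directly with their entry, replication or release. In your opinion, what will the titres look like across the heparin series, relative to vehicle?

Your top dose is high enough to ask whether the cells could lower the yield even though the virus ignores heparin. A damaged or detached monolayer would release less virus and mimic inhibition. However, 5000 µg/ml sodium heparin adds only roughly 20 mM sodium, and although it binds some calcium and growth factors, established monolayers generally tolerate heparin well for a day. A convincing tenfold fall would require losing most of the productive capacity, whereas modestly slower growth would disappear within titration scatter. Provided the heparin is preservative-free, toxicity is unlikely to matter. A parallel viability reading would confirm this, which non-sulfated dextran cannot do because it lacks the charge.

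The plaque assay also relies on properties worth checking. It was developed for lytic viruses, while LCMV causes little cytopathic effect, so you need an established LCMV format, such as Vero plaques with neutral red or nucleoprotein-stained foci. It further assumes that nothing carried over in the sample inhibits infection. Heparin will be carried over, but it will be heavily diluted at countable dilutions and, on your premise, does not act on this virus anyway. Carryover deserves more attention in the dextran sulfate arm.

I expect an essentially flat heparin series, with titres at 5, 50, 500 and 5000 µg/ml close to vehicle, within roughly two- to threefold assay scatter and without a consistent dose trend. A slight dip at the highest dose is possible, but substantial apparent inhibition is unlikely.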